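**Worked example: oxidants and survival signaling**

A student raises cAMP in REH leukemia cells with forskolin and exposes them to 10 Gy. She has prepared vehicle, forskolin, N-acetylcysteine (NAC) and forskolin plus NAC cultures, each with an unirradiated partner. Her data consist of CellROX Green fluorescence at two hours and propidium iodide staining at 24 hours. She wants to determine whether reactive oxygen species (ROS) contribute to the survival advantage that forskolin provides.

NAC gives misleading answers in these cells when it accompanies 8-CPT-cAMP or the related analog 8-pCPT-2′-O-Me-cAMP, because those mixtures cause apoptosis by themselves. This student used forskolin, which does not become lethal with NAC. Her scavenger is suitable, and the ordinary analysis applies.

After the routine look at her unirradiated cultures, she calculates radiation-specific killing for each treatment as 1 − (irradiated viability / matched unirradiated viability). Subtracting the forskolin value from the vehicle value gives the protection without scavenging. Subtracting the forskolin plus NAC value from the NAC value gives the protection that remains with scavenging. She then uses the CellROX readings to establish whether NAC lowered ROS.

A fall in both ROS and protection supports a contribution from ROS, and partial reversal is the expected outcome with forskolin. A second compatible scavenger would strengthen that reading. Intact protection despite lower ROS would count against it. She should state her conclusion for forskolin specifically, since cAMP agonists differ in how much ROS they induce.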